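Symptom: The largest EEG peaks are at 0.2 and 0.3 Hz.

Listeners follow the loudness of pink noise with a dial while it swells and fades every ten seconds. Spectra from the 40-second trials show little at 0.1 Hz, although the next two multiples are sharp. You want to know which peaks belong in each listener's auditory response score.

Turning the dial can itself add harmonics while barely changing the fundamental, so summing the peaks may mostly measure the task. Score 0.1 Hz alone, admitting a harmonic only if it persists in runs without rating, and estimating it there.

First remove brief responses that recur with each swell, identically in all conditions, since they can mimic an oscillation. Then subtract the mean log power at 0.075 and 0.125 Hz from that at 0.1 Hz. Unless scores exceed zero across listeners and phase coherence beats chance, report no reliable response. With slow sound, that is a plausible outcome.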